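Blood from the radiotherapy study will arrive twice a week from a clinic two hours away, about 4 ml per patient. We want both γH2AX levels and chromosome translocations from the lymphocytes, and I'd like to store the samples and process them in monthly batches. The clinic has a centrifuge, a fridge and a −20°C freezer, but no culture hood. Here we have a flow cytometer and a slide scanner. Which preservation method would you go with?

I'd split each sample, fixing part at the clinic for γH2AX and sending the rest alive for translocations. Repair erodes γH2AX within hours, whereas metaphase spreads need cells that can divide.

- At the clinic, collect into lithium heparin at a set time after treatment, such as 30 minutes. Immediately fix 1 ml in formaldehyde at 2 to 4% final for 10 minutes, lyse the red cells with about 0.1% Triton X-100, wash and send it chilled. This needs no hood for sterility, just good ventilation. On arrival, store the cells in 70 to 90% methanol at −20°C for monthly flow cytometry.
- Send the other 3 ml unopened at room temperature. Within 24 hours, start whole blood cultures with PHA, and harvest at about 48 hours after adding PHA, with colcemid for the final hours. Pellets in 3:1 methanol and acetic acid keep for years at −20°C, ready for batched chromosome painting on your scanner. Keep this fixative away from the γH2AX portion, as acid before staining can extract histones. The loss varies between labs, so check on irradiated donor blood before ever using it for both.

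If culturing twice weekly is impractical, isolate mononuclear cells on arrival and freeze them slowly in 10% DMSO in serum for liquid nitrogen storage, accepting some cell loss. The clinic's freezer won't keep them viable.

Collect a pretreatment baseline from each patient, and test a month's storage on irradiated donor blood first. Include that test material in every batch, and count foci on the scanner if the doses prove too low for flow.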